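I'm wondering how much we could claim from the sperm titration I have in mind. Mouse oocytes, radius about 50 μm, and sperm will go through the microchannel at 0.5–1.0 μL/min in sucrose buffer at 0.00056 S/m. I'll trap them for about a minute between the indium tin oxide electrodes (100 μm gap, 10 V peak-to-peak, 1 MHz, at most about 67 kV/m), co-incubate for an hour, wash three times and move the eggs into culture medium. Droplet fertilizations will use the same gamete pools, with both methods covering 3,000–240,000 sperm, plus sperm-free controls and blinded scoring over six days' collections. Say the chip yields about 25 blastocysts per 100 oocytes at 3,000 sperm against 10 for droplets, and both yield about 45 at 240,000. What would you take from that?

The field is the first candidate for an unintended effect. A static 67 kV/m would induce about 5 V across an oocyte membrane, enough to porate it. In this poorly conducting buffer, however, the membrane takes roughly half a millisecond to charge, so at 1 MHz it sees only millivolts, as do the sperm membranes. Estimated heating across the thin gap is well below a degree. Neither approaches a damaging level.

The sucrose supplies osmotic support but also deprives gametes of ions, which could reduce fertilization. The indium tin oxide could drive electrochemistry, although little is expected at this frequency over a minute. Flow is gentle, and the channel walls and washes mainly risk losing sperm. These costs would work against the chip, and equal yields at 240,000 sperm argue against a large penalty.

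Activation of eggs by the buffer, field or handling could instead flatter the chip. It would need to produce about 15 extra blastocysts per 100 oocytes to explain the gap, which is unlikely with such small membrane voltages and would be obvious in sperm-free chip controls.

With those controls essentially blank, the result supports a real advantage when sperm are scarce: about 2.5 times the blastocyst yield at 3,000 sperm, or 15 more per 100 oocytes, with no advantage once sperm are plentiful. That is the pattern expected from concentrating sperm near the eggs. The claim applies to the chip procedure as a whole. Crediting trapping specifically would need a field-off run, and claiming normal offspring would need embryo transfer.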